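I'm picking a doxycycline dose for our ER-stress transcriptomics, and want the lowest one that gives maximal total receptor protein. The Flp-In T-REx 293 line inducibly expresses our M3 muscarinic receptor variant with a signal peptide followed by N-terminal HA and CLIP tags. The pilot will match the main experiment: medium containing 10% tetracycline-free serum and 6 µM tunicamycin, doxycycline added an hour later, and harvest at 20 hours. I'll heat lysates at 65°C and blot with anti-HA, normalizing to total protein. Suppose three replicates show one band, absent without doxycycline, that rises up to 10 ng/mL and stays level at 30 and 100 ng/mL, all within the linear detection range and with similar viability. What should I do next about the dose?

The signal rises up to 10 ng/mL doxycycline and stays flat over a further tenfold range in three replicates. Detection is linear and viability is similar, so neither blot saturation nor cell loss readily explains the plateau. The band's absence without doxycycline supports its identity and argues against meaningful induction by the serum.

Tunicamycin causes the intended stress, but it also prevents glycosylation of the receptor and can reduce translation and promote degradation. Because it arrives an hour before induction, most receptor should be unglycosylated, which fits a single band. The plateau might differ in unstressed cells, but the main experiment uses the same treatment and harvest time. Retention in the ER would matter for surface expression, whereas the goal here is total protein.

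Signal peptide cleavage should leave the downstream HA tag attached. Caspases can cut the HA epitope, but this one faces the lumen or the cell exterior, away from them, and nothing suggests more death at higher doses. The CLIP tag adds mass and folding load, but it does so equally for every receptor molecule.

Heating at 65°C can aggregate some membrane proteins. To create a false plateau, however, aggregation would have to remove nearly all the additional receptor at both higher doses, and no smear or upper band is described. A constant fractional loss would leave the choice unchanged. Normalizing to total protein also avoids relying on a housekeeping protein that stress might alter. Doxycycline itself can inhibit mitochondrial translation and shift stress transcripts, but I expect little of that at such a low concentration.

I would adopt 10 ng/mL and proceed to the transcriptomics without further titration. It is the lowest tested dose that gives maximal receptor under the relevant conditions, and I am confident in that reading. My only precaution would be to include tunicamycin-treated cells without doxycycline, so that the effects of induction can be separated from the underlying stress response.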